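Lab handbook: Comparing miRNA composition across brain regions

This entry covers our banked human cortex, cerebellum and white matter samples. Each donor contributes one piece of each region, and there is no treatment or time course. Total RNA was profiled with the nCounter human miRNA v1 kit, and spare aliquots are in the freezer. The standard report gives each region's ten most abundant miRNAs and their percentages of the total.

1. List the miRNAs expected in each region and check their probes and unfiltered counts. Validating only strong signals cannot uncover a missed species.
2. Run qPCR on the spare RNA for miR-124 and any expected miRNA lacking signal. The v1 kit can miss miR-124 even in induced neurons where qPCR ranks it first. Evidence is narrow, so measure it in every region.
3. Include two or more anchors, which are miRNAs well above background on both platforms, to link the scales. Confirm that their regional fold changes agree between platforms.
4. Normalize counts to the positive controls. For each sample, multiply each anchor's count by 2^(anchor Cq − target Cq), since each cycle represents about a doubling. Average these estimates.
5. Replace failed readings, mark them as qPCR-derived, and recalculate totals, percentages and ranks. Omitting a share f inflates all others by 1/(1 − f), which can differ by region.
6. Report the spread between anchors, because unequal efficiencies bias the estimates. Calibrate with synthetic RNA standards if exact percentages matter.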